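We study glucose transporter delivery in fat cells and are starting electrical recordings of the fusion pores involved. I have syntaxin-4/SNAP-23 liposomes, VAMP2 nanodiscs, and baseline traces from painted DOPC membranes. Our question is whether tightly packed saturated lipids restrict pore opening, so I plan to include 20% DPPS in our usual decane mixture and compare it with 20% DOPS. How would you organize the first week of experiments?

Suspend the DPPS mixture in water, and keep decane out until you seal the membrane. DPPS is so poorly soluble in decane that painting could leave you with broken bilayers or too little saturated lipid. Retreating to DOPS would leave your packing question untested.

Begin by making both compositions at 30 mM total lipid. For each cup, stir 1 µL of your t-SNARE liposomes into 5 µL of suspension, spot it over the aperture, and dry it horizontally under vacuum for an hour. Mount promptly, rehydrate with trans buffer, and press the cup's top to unblock the hole. Add cis buffer and reseal with plain decane on a fine brush. Once the membrane is thin and quiet, exchange the cis solution and add nanodiscs.

Spend the remaining days on validation, because your proteins may not tolerate drying. Look for SNARE-dependent pores in DOPS first. DPPS incorporation also needs checking, so borrow neuronal SNAREs and synaptotagmins if possible. In DPPS, synaptotagmin-1 should lose its calcium response while synaptotagmin-7 retains one.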